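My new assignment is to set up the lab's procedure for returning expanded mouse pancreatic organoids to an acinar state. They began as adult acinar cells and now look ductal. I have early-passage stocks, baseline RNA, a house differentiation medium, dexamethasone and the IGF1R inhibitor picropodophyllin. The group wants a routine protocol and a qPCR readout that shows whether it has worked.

The decision that matters most is when to stop the drugs. Keeping a differentiation agent until harvest feels natural, yet these two launch the acinar program and then restrain it. Late dexamethasone lowers Amylase and Cpa1, and late picropodophyllin lowers at least Amylase.

My default will be EGF-free medium with 10 µM dexamethasone and 0.2 µM picropodophyllin at the day 0 and day 2 feeds. Complete changes on days 4 and 6 will omit both, and collection will be on day 8.

I cannot rely on Krt19 or Mki67, since uninterrupted treatment suppresses them too. Amylase and Cpa1 on days 0, 4 and 8 will decide between base alone, the pulse and continuous dosing.

Because we use our own base, I will also return each drug separately for days 4–8. With ΔCt as target minus reference Ct, the fold benefit of withdrawal is 2^(ΔCt of add-back − ΔCt of pulse). Values above one favor removal.

Four days is not a proven optimum, and the evidence is narrow. I will repeat this across mice and expect only partial recovery.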